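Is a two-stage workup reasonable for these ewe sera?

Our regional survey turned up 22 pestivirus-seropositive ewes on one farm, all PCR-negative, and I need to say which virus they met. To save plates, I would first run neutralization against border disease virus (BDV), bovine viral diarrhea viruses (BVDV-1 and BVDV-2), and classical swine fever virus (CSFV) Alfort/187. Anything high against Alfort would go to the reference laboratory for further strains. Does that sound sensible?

The sera that most need your second stage might never reach it. Ewes that have had a CSFV-related ovine pestivirus can score lower against genotype 1 strains like Alfort/187 than against BDV, while reaching the thousands against genotype 2. You would file them under border disease.

Arrange for genotype 2 to be in stage one. Use both Diepholz and Catalonia01 if possible, since one serum can differ severalfold between them. Another genotype 1 strain will not fill the gap. Keep Alfort and both BVDVs, use two BDVs including a local isolate, and request the ovine virus.

Run everything together, with dilutions extending beyond 1:30,000. For each serum, represent each species by its maximum titer and calculate winner divided by runner-up. Accept ratios of at least four when the ewes agree.

Should genotype 2 stand fourfold above BDV and BVDV, suspect the ovine virus and notify your veterinary authority, because true CSFV could look the same. The specificity of this pattern is unmeasured, and older infections may differ, so seek material to sequence at the next lambing.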